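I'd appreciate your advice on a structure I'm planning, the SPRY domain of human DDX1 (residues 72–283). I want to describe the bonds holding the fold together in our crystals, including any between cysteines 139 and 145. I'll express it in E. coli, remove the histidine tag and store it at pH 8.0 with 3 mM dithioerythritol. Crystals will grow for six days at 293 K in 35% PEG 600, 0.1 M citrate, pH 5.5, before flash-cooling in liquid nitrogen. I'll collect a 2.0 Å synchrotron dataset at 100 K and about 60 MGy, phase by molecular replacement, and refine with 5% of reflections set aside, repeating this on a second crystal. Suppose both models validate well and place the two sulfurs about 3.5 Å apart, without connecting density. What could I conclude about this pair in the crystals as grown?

My first thought is that 3.5 Å is ordinary contact distance for two unbonded sulfurs, against 2.05 Å for a disulfide. But that describes the crystal averaged over the exposure, so I need to ask whether a bond could have existed beforehand.

The protein comes from a reducing cytoplasm and is stored in dithioerythritol, which favours thiols. Still, 3 mM reductant is a finite reserve that air oxidises over days at pH 8, and the drop probably dilutes it. At pH 5.5, thiolate is roughly 300 times scarcer, so oxidation slows considerably, but these sulfurs are held side by side for six days. I lean towards free thiols, without being able to exclude a bond.

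Then I compare the dose. Sixty MGy is about twice the conventional 30 MGy limit at 100 K, and susceptible disulfides begin to break within the first MGy or so. It deposits roughly 70 million joules per litre, which at a few tenths of a micromole per joule generates on the order of 10 M of cumulative ionisation products, against roughly 30 mM protein. Electrons remain mobile at 100 K, and disulfides trap them efficiently. A susceptible bond could therefore be gone for most of the collection, with its sulfurs relaxed to about 3–3.5 Å. Good validation would only show that I had modelled the damaged state well, and a second crystal would repeat the same damage.

So I could conclude that the pair is unbonded in the irradiated crystals, but I could not tell whether it was bonded as grown. I would collect a complete dataset below roughly 0.5–1 MGy, merging fresh crystals if necessary, then follow with a dose series and difference maps. I would also alkylate the free thiols as washed crystals are dissolved under denaturing conditions, and map the peptides by non-reducing mass spectrometry. Separated sulfurs at low dose, with both cysteines alkylated, would establish free thiols.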